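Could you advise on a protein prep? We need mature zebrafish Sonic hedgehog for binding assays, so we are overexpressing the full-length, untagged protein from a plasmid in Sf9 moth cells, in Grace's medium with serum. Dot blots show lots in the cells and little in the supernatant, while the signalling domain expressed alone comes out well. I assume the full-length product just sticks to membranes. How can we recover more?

Try feeding cholesterol first. Sf9 cells cannot make it, Hedgehog needs it for self-cleavage, and serum may fall short, so your cellular signal could be trapped precursor. Add water-dispersible cholesterol at 0, 0.5×, 1× and 2× the supplier's strength, before and throughout expression, to both constructs. Use Western blots to find the lowest healthy dose where processed/(processed + precursor) plateaus. Relieving a shortage should improve cleavage and release of only the full-length protein. The evidence comes from luciferase fusions in fly cells, so confirm your gain before scaling up.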